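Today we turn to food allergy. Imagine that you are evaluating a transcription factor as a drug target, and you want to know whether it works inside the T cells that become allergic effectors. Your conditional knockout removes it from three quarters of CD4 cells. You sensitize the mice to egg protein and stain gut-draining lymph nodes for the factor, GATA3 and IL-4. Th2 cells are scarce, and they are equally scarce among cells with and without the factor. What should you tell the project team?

Most people would say that the individual cell does not need the factor. But remember that IL-4 induces GATA3, and GATA3 promotes more IL-4. Disable most of the suppliers, and even normal cells may never get going. Both populations can fail although the requirement is intrinsic.

Begin by comparing the undeleted cells, the escapers, with cells from separate control mice sensitized identically. Escapers that respond normally, or clearly beat the deleted cells, are useful controls. If they are just as impaired, you need mixed bone marrow chimeras, and this is the experiment that decides.

Irradiate CD45.1 hosts and give them half CD45.1/CD45.2 control marrow and half CD45.2 mutant marrow. Allow at least eight weeks before sensitizing. The expected fraction of cells with the gene is 1 − md, where m is the mutant share and d is deletion efficiency. For us, that rises from a quarter to five eighths.

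Gate live single CD4 T cells, separate the donors, and discard host cells. Stain for the factor too, since escapers dilute the mutant phenotype. Record each donor's GATA3+ IL-4+ frequency. Add the ratio of GATA3-high to GATA3-low cells, which reports differentiation, and IL-4 within each gate, which reports output.

Now comes the essential check. Did the control donor cells respond robustly, ideally as well as in control-only chimeras? If not, the question stays open, and you lower the mutant share. If so, compare donors within each mouse by a paired test. Mutants that still fail have an intrinsic defect. If both respond normally, the original problem was probably environmental.

Could you just polarize cells in a dish? Normal polarization would not settle it, because added IL-4 may bypass the requirement.

The evidence behind this reasoning is narrow, and IL-4 shortage is inferred. Apparent escapers might also lack one allele or carry leftover protein, so sort some and genotype them.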